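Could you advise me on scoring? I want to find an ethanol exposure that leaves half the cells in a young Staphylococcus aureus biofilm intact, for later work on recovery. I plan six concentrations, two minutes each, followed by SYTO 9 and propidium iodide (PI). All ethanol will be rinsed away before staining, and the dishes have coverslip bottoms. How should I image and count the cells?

Most people would worry about ethanol interfering with the dyes, but your rinse deals with that.

My concern is that you will recognise affected cells by something the treatment might take away. Whenever that happens, strong responders slip out of the tally. Neuroscientists risk this when a treatment switches off a neuron's identifying marker: if they dismiss labelled cells without it as labelling errors, they underestimate the effect. Your identifier is PI bound to nucleic acids. A bacterium that has lost those cannot turn red, so you could choose a harsher exposure than you intended.

Such cells can even look healthy. SYTO 9 binds an unknown target near the membrane, and PI doesn't dislodge it, leaving apparently empty cells as green rings that widefield shows as ordinary dots. Experience varies among labs, so look for them in your strain.

Use structured illumination across the series, including untreated and killed controls, and view the channels separately. Divide the cells with green, PI-free interiors by the total, including red cells and hollow rings. Wherever you have only widefield images, treat green as an upper limit on survival and red as a lower limit on damage, provided that red shells around green interiors are uncommon. Choose the exposure from the corrected fractions, and plate it for colony counts before starting the recovery work.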